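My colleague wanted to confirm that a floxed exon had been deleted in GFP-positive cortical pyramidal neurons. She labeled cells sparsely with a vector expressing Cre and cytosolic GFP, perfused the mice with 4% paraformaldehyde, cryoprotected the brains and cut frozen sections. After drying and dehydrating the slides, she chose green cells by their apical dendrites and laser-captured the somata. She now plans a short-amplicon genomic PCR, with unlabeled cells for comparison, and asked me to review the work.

Her approach is sound. Cytosolic GFP becomes a problem when tissue is frozen unfixed and the sections are thawed and air-dried, because the protein apparently leaks through broken membranes. Selecting by shape under those conditions calls for a multipass transmembrane fusion such as eNpHR3.0-YFP. If only cell bodies are wanted, the first thing to try is the existing reporter, with fresh embedding and sections held frozen until quick dehydration.

These mice, however, were perfused with paraformaldehyde before anything was frozen. The GFP was crosslinked in place, and the dendrites she saw are a valid basis for choosing cells. She has no reason to change her construct or repeat the collection.

She should digest the captured material with proteinase K, reverse the crosslinks as her fixed-tissue DNA kit directs, and amplify the deleted and intact alleles alongside a no-template control. Short amplicons suit fixed DNA. A faint intact band could come from overlapping neighbors, so it would not by itself establish incomplete deletion. I told her to run the PCR.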